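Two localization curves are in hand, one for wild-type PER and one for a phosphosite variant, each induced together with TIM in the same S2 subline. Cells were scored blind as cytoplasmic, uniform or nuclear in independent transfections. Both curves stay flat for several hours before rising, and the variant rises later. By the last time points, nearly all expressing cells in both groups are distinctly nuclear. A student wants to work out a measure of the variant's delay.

A cell scores as nuclear once its PER/TIM complexes have become ready for entry and importin α1 has brought them in. Where a subline has too little importin, even wild type enters slowly and incompletely, and variants should be compared with and without added full-length importin. Here, nearly all cells become distinctly nuclear unaided. Import is efficient, and a lag of several hours is compatible with that, so the ordinary comparison applies.

Let F(t) be the fraction of expressing cells scored nuclear at time t, and let P be its plateau. Provided cells remain nuclear during the observation window, F(t)/P estimates the cumulative distribution of entry times. The median entry time, t50, is therefore where F(t) = P/2.

Interpolate t50 for each curve, then calculate delay = t50(variant) − t50(wild type) within each independent experiment. Report the mean difference with its confidence interval, along with onsets and plateaus. This measures how much the substitution delays nuclear accumulation in these cells. Extending that conclusion to the clock requires pacemaker neurons.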